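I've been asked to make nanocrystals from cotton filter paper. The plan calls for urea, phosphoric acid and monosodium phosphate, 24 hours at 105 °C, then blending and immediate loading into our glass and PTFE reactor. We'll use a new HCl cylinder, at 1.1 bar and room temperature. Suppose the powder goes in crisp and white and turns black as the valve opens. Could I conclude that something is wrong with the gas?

Corrosion products from the reactor would be most people's first thought, but glass and PTFE have no metal to shed. What I can't vouch for is the powder. I'd be accepting an unpurified intermediate on its appearance, and colorless leftovers stay invisible until something reacts with them. The last thing added then looks guilty.

Urea is white, just like my paper. At 105 °C its steady decomposition lasts about 36 hours, and its labile products keep breaking down until about 55. At 24 hours I'd be partway through, and I might send back a perfectly good cylinder and ruin another batch with its replacement.

So I couldn't conclude that. Ordinary HCl gas is enough to blacken undercured, unwashed cellulose almost instantly, and beyond recovery. Those residues are probably why, though the mechanism and the tolerable amount are unknown.

I'll book the ventilated oven for 72 hours, tare the dish and write down the initial dry solids. Then I'll plot the mass until it has passed the straight decline and almost stopped falling, near the starting solids minus the urea. A little surface browning is acceptable. After blending and letting the powder reach about 6% moisture, I'll expose a spatula tip of it. If that blackens, the rest gets more oven time.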